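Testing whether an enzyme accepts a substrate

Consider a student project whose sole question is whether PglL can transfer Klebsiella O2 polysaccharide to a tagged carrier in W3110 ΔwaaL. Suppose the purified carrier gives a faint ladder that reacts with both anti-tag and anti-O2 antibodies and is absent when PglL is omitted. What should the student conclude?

Report that PglL transfers O2, and leave the strain as it is. A ladder that contains both carrier and O2, and depends on the enzyme, answers the question.

Host choice matters when efficient production is the goal. The residual wbbH-wbbL genes suppress this reaction, so low conversion despite confirmed glycan synthesis would then justify deleting them and comparing the mutant with its parent. This project asks only whether transfer occurs, and suppression cannot undo a controlled positive result. The student should present the blots with their control and conclude that O2 is accepted.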